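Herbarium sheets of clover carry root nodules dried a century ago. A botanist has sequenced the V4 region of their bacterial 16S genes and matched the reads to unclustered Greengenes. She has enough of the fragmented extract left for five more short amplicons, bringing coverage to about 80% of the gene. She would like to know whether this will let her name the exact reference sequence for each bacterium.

Consider a bacterium with m close relatives in the database. Sequencing reveals only selected positions, so it excludes a relative only when a difference falls there or changes which regions amplify.

For illustration, suppose each relative differs at one random position. A panel reading a fraction c of the gene excludes each with probability c. On average, m(1−c) relatives survive, but the chance that none survives is c^m. With ten relatives and c = 0.8, only two typically remain, yet uniqueness has a probability near 0.1. Groups shrink long before they vanish.

Real differences are unevenly spread, so this model cannot supply the actual rate. For Greengenes, expect about a fifth of entries to be unique with V4 and about two fifths with six regions. Nodule bacteria may depart from those averages.

She should therefore amplify all references in silico, retain the read bases without primers, and group matching entries, treating failed amplification as its own state. Counting amplified singletons as each region is added shows the gain. Whatever remains tied should be reported as a group.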